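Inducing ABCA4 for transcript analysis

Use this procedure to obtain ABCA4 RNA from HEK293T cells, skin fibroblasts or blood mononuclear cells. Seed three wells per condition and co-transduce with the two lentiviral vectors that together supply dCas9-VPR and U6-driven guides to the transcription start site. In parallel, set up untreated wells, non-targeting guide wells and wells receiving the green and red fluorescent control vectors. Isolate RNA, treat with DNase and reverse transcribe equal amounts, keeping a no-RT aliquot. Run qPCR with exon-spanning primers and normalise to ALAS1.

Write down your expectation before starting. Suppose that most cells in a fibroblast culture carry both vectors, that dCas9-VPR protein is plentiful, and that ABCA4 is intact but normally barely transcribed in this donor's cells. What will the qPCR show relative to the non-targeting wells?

Let's start with what we have in each cell: an intact gene, plenty of activator and, in most cells, guides aimed at the transcription start site. The guides position dCas9, and VPR recruits the transcription machinery. Since the baseline is tiny, even modest transcription gives us a large relative increase.

Could lentiviral delivery itself get in the way? A few integrated U6 cassettes supply less guide than a heavy plasmid transfection, and transduction can provoke a transient antiviral response. To abolish induction, though, we would need guide expression to fail in nearly all the transduced cells, or something to block the loaded activator. Integrated U6 cassettes are a standard way of supplying guides for CRISPR activation, and transduction imposes no general block on VPR. We might lose some amplitude, but we have no good reason to expect the effect to vanish. The non-targeting wells also account for nonspecific effects of the virus.

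Next we might wonder whether a retinal promoter is too tightly packed in fibroblasts. Chromatin can make individual guides perform poorly, but it would have to defeat all of ours, and VPR is well suited to raising expression from nearly silent genes. Again, this bears mainly on the size of the response.

So we write down that ABCA4, normalised to ALAS1, will be clearly higher in the targeted wells than in the non-targeting wells. As a rough estimate, we might see tens to hundreds of times more, or a signal about four to nine cycles earlier, depending on the guides. Untreated and fluorescent control wells should stay near the non-targeting baseline, and the no-RT aliquots should be negative. If that baseline is too low to quantify, we report the fold change as a lower bound.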